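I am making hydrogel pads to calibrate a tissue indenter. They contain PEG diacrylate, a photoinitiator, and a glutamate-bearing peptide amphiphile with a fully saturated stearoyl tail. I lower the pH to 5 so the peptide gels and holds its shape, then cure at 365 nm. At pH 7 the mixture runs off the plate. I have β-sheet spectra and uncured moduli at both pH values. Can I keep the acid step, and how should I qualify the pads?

A hasty report would quote your uncured modulus as the stiffness of the pads, leaving out the PEG network that forms under the lamp. You need measurements on cured material, but you can keep the acid step.

Acid gelation becomes a concern when the fibers themselves must polymerize through diacetylenes. Those groups appear to need a precise packing, which removing charge can spoil even as the gel firms up. One would then begin with the neutral liquid and choose pH by polymer absorbance. Your stearoyl tail is saturated, however. The light drives radical polymerization of dissolved acrylates, which requires no ordered alignment within the fibers. Ordinary formulation practice applies.

1. Dissolve the PEG diacrylate, initiator and peptide together, keeping the mixture away from light. Check that it is uniform before you add acid.
2. Lower the pH to 5 gradually, with thorough mixing to avoid lumps. Shape the pads to equal thickness and give each the same setting time.
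3. Run a strain sweep on a spare sample to find the linear range. Record the uncured storage modulus within that range, for example at 0.1% strain and 1 Hz.
4. Irradiate at a fixed lamp distance, with a UV-transparent cover to limit drying and oxygen inhibition. Follow the modulus until it plateaus, and adopt that exposure for the batch.
5. Measure independently prepared cured pads at the same settings. Include a peptide-free pad at pH 5 to see what the fibers contribute, and an unirradiated one to account for aging.
6. Equilibrate the pads in the liquid and at the temperature used for indentation, then measure again. Swelling or a return to neutral pH may soften them.

Use the equilibrated modulus and its spread between batches to qualify the pads. If those meet your tolerance, carry on with the present recipe.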